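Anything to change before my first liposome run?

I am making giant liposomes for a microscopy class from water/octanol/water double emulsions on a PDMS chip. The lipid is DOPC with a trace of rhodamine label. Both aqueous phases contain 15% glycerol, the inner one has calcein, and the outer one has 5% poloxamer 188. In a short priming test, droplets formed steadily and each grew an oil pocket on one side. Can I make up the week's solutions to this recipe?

Yes, keep the recipe as written.

The ingredient people sometimes question is the 5% poloxamer. In glycerol-free preparations, that much can burst vesicles while the octanol pulls away from the membrane. Even then, some labs lose nearly everything and others routinely get intact vesicles, for reasons nobody has established. Someone who saw bursting under those conditions would try 0.1% w/v outside.

You have 15% glycerol in both aqueous phases, so that concern does not describe your run. With glycerol, 5% is a customary working concentration. The surfactant helps keep your droplets stable, and cutting it would mean retuning a junction that already behaves well.

Make up the solutions, run the chip, let the pockets separate and collect as usual. Since preparations vary between labs, give the first sample the normal fluorescence check before class. Count objects with a rhodamine rim and a calcein-filled interior. Use fluorescence for the students' counts too, because finished liposomes are faint in brightfield and the conspicuous spheres are often just octanol.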